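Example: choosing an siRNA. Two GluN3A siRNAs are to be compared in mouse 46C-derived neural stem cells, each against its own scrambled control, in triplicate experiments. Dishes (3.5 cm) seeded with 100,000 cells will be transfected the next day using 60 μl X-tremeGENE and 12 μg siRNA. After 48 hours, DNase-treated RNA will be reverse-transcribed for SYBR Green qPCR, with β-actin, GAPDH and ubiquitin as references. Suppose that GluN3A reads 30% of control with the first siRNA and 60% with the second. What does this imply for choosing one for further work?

If you chose an siRNA from these numbers and later regretted it, what could the controls have missed? One candidate is the transfection itself. Your 12 μg is roughly 450 nM in 2 ml of medium, a heavy dose, and that much RNA and lipid could stress the cells and shift GluN3A expression. However, each scrambled control receives the same load, so the shared effect divides out. To erase the ranking, something would have to skew one comparison twofold relative to the other. That is unlikely with matched doses and three reference genes, and you can check it in your own data by seeing whether the two scrambled controls give similar normalised GluN3A levels.

The other candidate is sequence-specific silencing of unrelated genes, which a scrambled control cannot reproduce. That is quite plausible at this dose and could mislead you about a later phenotype. It is much less likely to explain why an siRNA complementary to GluN3A lowers that very transcript, so it gives you little reason to doubt the ranking.

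Choose the first siRNA. It removes about 70% of the transcript, against 40% for the second, leaving half as much message under these conditions. Confirm that the protein falls at the time you plan to assay, and titrate down to the lowest dose that retains the knockdown. Keep the second as an independent check on any phenotype, expecting a weaker effect from it.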